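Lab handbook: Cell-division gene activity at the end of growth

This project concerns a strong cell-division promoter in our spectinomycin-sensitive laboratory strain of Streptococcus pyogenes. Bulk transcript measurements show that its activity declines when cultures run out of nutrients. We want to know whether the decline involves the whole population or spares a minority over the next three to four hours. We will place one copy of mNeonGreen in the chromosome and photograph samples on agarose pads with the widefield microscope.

The decisive choice is the reporter's ssrA degradation tag. Select for visibility first, and then use the mildest tag that fades enough in the time available. Here that means LDD.

1. Design the insert as codon-optimized mNeonGreen, the entire native tag with LDD replacing its three terminal residues, and a stop. With no tag, old protein hides shutdown. With ASV, the standard compromise in E. coli, even growing cells can scarcely be seen. LDD is often used as a stable control, but in S. pyogenes it turns over usefully while leaving cells only slightly dimmer.
2. Prepare promoterless and untagged controls at an identical chromosomal position. Expression depends on the site, so controls elsewhere would mislead.
3. Culture all strains in RPMI-based defined medium, because rich broth adds background fluorescence.
4. Inspect exponential cells at 100×, starting around 300 ms. Continue only if they are distinctly brighter than the promoterless control. A decay rate cannot tell you whether they will be.
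5. Treat one exponential culture with 100 µg/mL spectinomycin and another with water. Stopping translation isolates the loss of existing protein. After background subtraction, use k = −ln(F(t)/F(0))/t and half-life = ln(2)/k, and anticipate a value of around three hours.
6. Mount samples during growth, when growth stops and at hourly intervals. If synthesis ends entirely and the exponential decay rate holds, about four-fifths of the signal remains after one hour, half after three and two-fifths after four. Score dimming, since cells will not go dark.
7. Add spectinomycin to part of the culture at arrest, and compare its per-cell intensities with those of the untreated part. A bright minority present equally in both may simply be clearing protein slowly.

This guidance comes from a single strain, promoter and fluorophore, and decay during natural arrest is uncertain, which makes steps 4, 5 and 7 necessary. Do not use this reporter for minute-scale timing.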